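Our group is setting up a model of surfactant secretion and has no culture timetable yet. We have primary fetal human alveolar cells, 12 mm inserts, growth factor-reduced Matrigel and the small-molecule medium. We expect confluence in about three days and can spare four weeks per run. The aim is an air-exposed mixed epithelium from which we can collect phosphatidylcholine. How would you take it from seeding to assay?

Your output depends on two things, how many producing cells you have and how mature they are. These needn't respond to the same conditions. A stimulus that improves function can, if given too early, limit the number of cells available to perform it.

Air is that stimulus here. It promotes surfactant production, which makes lifting at confluence tempting. But the first sheet consists of type I-like cells, and the HTII-280+ type II cells appear on top over the next week or so, possibly supported by that sheet. A day 3 lift leaves fewer of them, and you could mistake the result for the best these cells can offer.

Type II cells accumulate better submerged, so build the population first. Seed 50,000–60,000 cells/cm² on coated inserts and use the small-molecule medium throughout, feeding every two to three days. Keep both chambers filled until day 14, when you can expect roughly 10% type II cells. Don't wait much longer, as they decline by day 21 under medium. Remove the apical medium on day 14 and give the cultures 7–14 days in air to mature their junctions and surfactant production. Then assay on days 21–28, using apical washes, since lipid in homogenates doesn't demonstrate secretion.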